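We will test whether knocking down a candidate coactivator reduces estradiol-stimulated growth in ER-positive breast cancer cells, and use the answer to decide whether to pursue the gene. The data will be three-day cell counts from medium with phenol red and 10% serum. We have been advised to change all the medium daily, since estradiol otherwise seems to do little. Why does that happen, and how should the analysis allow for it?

**Rationale.** In lines such as T47D and MCF-7, the cells release something into the medium that raises baseline growth and reduces the further response to estradiol. Hormone decay and poor aeration are not the cause, and extra estradiol does not help. The factor is unidentified, and whether it inhibits estrogen signaling or already drives the same ER-dependent growth is unsettled. Removing the old medium works in either case. Without that step, control cells could show too little response for a knockdown to reduce.

**Data collection.** Control and knockdown cells will be seeded at about 10,000 cells/mL in 12-well plates. One day later, all medium will be replaced with medium containing about 1.1 nM estradiol or vehicle. Both will be completely renewed daily, with counts three days after the first treatment.

**Analysis.** For each population, we will calculate R = estradiol count / vehicle count. Vehicle wells will follow the same schedule, because replacement slows their growth. We will pursue the gene if, across independent experiments, the 95% confidence interval for log(R knockdown / R control) lies below zero.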